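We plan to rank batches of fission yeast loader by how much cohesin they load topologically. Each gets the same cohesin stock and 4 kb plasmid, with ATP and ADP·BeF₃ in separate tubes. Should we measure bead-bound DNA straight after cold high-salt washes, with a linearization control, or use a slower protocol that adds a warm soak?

Ask whether a half-finished product could pass your test, because an undemanding test flatters performance. In protein freezing, a little additive can stop aggregates growing and flatten a light-scattering trace, yet keep almost nothing soluble.

Cold retention is similarly easy to achieve. Your analog tubes would credit batches with loading that they never completed. Without hydrolysis, the loader and Smc3 already form a closed channel around DNA, before it enters the main ring. Circles stay through cold salt and leave when cut, so both of your quick criteria are met.

Take the slower route. Soak all the washed beads in nucleotide-free 500–750 mM NaCl at 32°C for a full hour, which clears the intermediate and spares hydrolysis-loaded cohesin. Check that the analog signal approaches a no-nucleotide blank, then rank batches by the surviving ATP signal.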